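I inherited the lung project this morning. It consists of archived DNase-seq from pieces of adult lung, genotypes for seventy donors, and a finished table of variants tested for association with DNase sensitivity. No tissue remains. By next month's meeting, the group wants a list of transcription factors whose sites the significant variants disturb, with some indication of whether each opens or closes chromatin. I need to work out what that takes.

Above all, I must test within each lung cell type's open regions, drawing both the significant variants and their controls from that same region set. DNase-seq on a piece of lung mixes cells just as bulk ATAC-seq does. In one overall test, a ciliated-cell factor would be buried under unrelated QTLs and motif matches that do nothing. If I narrowed only the QTLs, I would be rediscovering which motifs are common in ciliated-cell enhancers.

Having no tissue is fine. A public single-cell ATAC atlas of adult lung can supply the coordinates. I'll fit topics, threshold their region probabilities, and see whether the retained regions are open in the right cells. Batch topics get discarded, and widely open regions get their own sets.

Within each set, my controls will be SNPs that were tested and showed no association. For every SNP and motif, I'll subtract the less accessible allele's score from the more accessible allele's score. I'll count an absolute difference above 2 as altered, then vary that cutoff, since it depends on my scanner's scale.

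Each motif and set then gets a Fisher's exact test of QTL status against alteration, with one correction across the whole collection. I should look at counts before filtering, because a few dozen variants may be all a specialized factor has. I'll also merge similar motifs so that I don't overcount factors.

For direction, I'll add up the signed differences over each set's QTLs. A positive sum ties the motif to opening and a negative sum to closing. A pooled run will cover factors working throughout the lung.

I can't promise extra hits, as support for this approach is narrow and QTLs missed in bulk stay missed. For each hit, I'll check whether all the QTLs altering it tend to lie in regions open in cells expressing the candidate. They remain candidates until we have binding or perturbation data.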